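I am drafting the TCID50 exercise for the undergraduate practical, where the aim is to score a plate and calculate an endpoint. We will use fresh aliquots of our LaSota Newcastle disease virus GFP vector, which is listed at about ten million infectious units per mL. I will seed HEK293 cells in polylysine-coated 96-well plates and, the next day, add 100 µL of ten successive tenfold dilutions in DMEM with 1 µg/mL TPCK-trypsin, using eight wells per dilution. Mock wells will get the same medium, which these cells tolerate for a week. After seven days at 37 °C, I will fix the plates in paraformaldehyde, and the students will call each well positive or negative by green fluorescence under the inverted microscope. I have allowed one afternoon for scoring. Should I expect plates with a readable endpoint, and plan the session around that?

At the listed titre, 100 µL of undiluted stock holds about a million infectious units. Your sixth tenfold dilution will therefore deliver about one per well, making roughly five of the eight wells positive, and the seventh should give about one positive well. Even if the titre on HEK293 cells is a hundredfold different from the listed value, the transition will fall within your series. Fresh aliquots make a large loss unlikely.

LaSota needs an outside protease to activate its fusion protein, so in ordinary medium a single infectious unit might leave only one green cell for a student to miss. You have supplied trypsin, with no serum listed to inhibit it, and HEK293 cells support this virus. The trypsin will lose activity over the week, but a few early rounds of spread should be enough to make a visible patch. You also know that the cells tolerate this medium for that long, and polylysine will help hold them through fixation.

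Could seven days of infection destroy the evidence? The most heavily infected wells may lose many cells, and a nearly bare well could look dim. Those wells lie several dilutions away from the ones that determine the endpoint, though, where infection starts from one or a few cells and is much more likely to leave plenty of green ones attached. GFP is stable and remains fluorescent after ordinary paraformaldehyde fixation. The mock wells will show students the background, and a yes-or-no call tolerates some fading. I would just tell them to check any dark well in transmitted light, so that they flag a destroyed monolayer instead of calling it negative.

Eighty wells plus mocks should take a beginner about half an hour to an hour, leaving time for the calculation if there are enough microscopes to share. I would expect readable plates with good confidence, with the endpoint probably near the sixth or seventh dilution, and I would plan the afternoon around the exercise as you have drafted it.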